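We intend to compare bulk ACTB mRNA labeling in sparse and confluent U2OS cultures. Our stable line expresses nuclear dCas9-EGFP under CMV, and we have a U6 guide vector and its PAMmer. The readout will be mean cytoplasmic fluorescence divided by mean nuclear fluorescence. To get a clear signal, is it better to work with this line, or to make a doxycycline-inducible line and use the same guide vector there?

Start from how the ratio arises.

1. Let f be the fraction of fluorescent dCas9 in the cytoplasm, and let Vc and Vn be the cytoplasmic and nuclear volumes. If intensity tracks concentration, R = [f/(1 − f)] × (Vn/Vc). At a given cell geometry, R rises only when the protein redistributes.

2. Split f into a guide-free baseline and a guide-induced increment. Inducible expression reduces guide-free cytoplasmic background, but you still need a detectable increment.

3. In your line, guide dose can limit that increment. One U6 cassette plus PAMmer can give no obvious ACTB labeling, while R rises with cassette number. Inadequate loading is the likely cause, but the argument needs only the observed dependence on dose.

4. The variable to change first is therefore cassette number. Place three or six tandem cassettes on one mCherry plasmid and run it beside a single cassette. Deliver PAMmer and 500 ng total plasmid per well of a 24-well plate, then image marker-positive cells at 24 hours.

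5. The formula says nothing about what dCas9 is bound to, and extra guide might release it from nucleoli without target binding. For each copy number, calculate ΔR = R(targeting) − R(non-targeting), with copies and total DNA matched. Do this at each culture density, since geometry enters R.

6. Because nuclear dimming also raises R, check absolute cytoplasmic intensity. If controls rise equally, the shift is nonspecific. If nothing rises, examine delivery, PAMmer, spacer and dCas9 level. Confirm a positive difference with smFISH.

7. If background remains troublesome, make a TRE3G line and titrate induction, starting with 1.0 μg/mL doxycycline 12 hours before transfection. Do not assume that one cassette will suffice there.

For bulk relocation with this abundant target, stay with the existing line and build the tandem plasmid.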